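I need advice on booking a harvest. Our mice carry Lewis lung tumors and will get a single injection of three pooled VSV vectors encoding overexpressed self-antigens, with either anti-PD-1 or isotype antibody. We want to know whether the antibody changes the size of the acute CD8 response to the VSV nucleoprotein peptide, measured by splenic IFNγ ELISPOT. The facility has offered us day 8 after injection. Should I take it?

Yes, take day 8. An early harvest causes trouble when it is used to reject tumor self-antigens, whose responses may be undetectable at pooled doses on day 10 and appear by day 30. Your endpoint is the acute response to a viral peptide, which peaks around days 7-10. Waiting a month would measure what remains after contraction.

1. Randomize mice to antibody or isotype, balancing tumor size, and give both groups the same vector dose.
2. Include a few tumor-bearing mice without vector to establish background.
3. Harvest all groups on day 8 and purify splenic CD8 cells.
4. Plate replicate wells with antigen-presenting cells, with and without nucleoprotein peptide. Use several CD8 dilutions, because antiviral responses can saturate wells.
5. From countable wells, calculate net spots per million as (peptide spots − unstimulated spots) × 10^6 / CD8 cells plated.
6. Compare antibody with isotype using one value per mouse, and report the day 8 difference with its confidence interval.

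This question needs no late cohort.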